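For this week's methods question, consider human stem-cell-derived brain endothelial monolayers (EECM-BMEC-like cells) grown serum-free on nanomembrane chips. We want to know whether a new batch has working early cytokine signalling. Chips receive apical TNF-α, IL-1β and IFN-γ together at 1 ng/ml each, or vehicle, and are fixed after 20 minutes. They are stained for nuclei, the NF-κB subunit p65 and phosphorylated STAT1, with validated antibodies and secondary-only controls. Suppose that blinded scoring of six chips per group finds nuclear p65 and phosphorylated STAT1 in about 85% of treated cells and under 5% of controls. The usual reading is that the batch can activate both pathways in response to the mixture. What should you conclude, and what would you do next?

The gap between 85% and under 5% is large, so I want to see whether anything besides cytokine signalling could produce it. Dosing a small chip also shears the cells and briefly changes their temperature, which could move p65 into the nucleus. Serum-free culture could add some stress of its own. But the vehicle chips had the same medium and handling and stayed quiet, so neither explains the difference.

Could the signal be optical? The membrane might hold antibody, and the nuclear dye might bleed into another channel, but both would affect the controls too. Cytokines can make endothelial cells retract, piling cytoplasm around the nucleus, though I doubt that twenty minutes at this dose could mimic translocation in most cells, and it would not phosphorylate STAT1. With validated antibodies, secondary-only controls and blinded scoring across six chips per group, I can let that go.

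The cytokine stocks are the one thing the vehicle does not match, and recombinant proteins can carry endotoxin. At 1 ng/ml of protein the carryover should be tiny, and I know that endothelial responses to endotoxin depend heavily on soluble CD14, which serum would normally supply. That makes contamination a poor explanation here. Twenty minutes is also too short for a plausible relay through newly made cytokines, while it suits direct activation of both pathways.

That leaves the mixture itself. TNF-α and IL-1β both drive p65, so either could conceal a failed response to the other. This would matter if I were claiming that each receptor works, but the claim concerns the mixture, and separating the cytokines could not overturn it. Nor does the unresponsive 15% trouble me, since a single snapshot at a modest dose will miss some slower or weaker cells.

None of these alternatives holds up, and I am confident in the usual reading. This batch activates both NF-κB and STAT1 early in response to the mixture. I would record the check as passed and move the cells into the planned experiments without adding anything.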